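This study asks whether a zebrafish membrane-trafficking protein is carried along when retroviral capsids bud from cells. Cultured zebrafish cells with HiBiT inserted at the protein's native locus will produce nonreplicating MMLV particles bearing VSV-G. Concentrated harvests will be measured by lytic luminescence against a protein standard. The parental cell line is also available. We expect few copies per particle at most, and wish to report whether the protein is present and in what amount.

The primary comparison will be with particles from the untagged parental line, produced in parallel and concentrated identically in three independent preparations. MMLV/VSV-G particles can give tag-independent signal large enough to pass for a scarce protein. Buffer and untransfected medium miss this contribution. Its size in fish cell harvests is unknown, so these controls will establish it.

Particle input will be determined by p30 ELISA. All harvests will share one plate with buffer and standards, at dilution factors of 1, 10 and 100. Buffer-corrected values in the linear range will enter the formula S = T − U × (Pt/Pu), in which T and U denote tagged and parental readings, and Pt and Pu their inputs. The scaled parental values will be averaged.

Detection will require S to exceed three standard deviations of the scaled parental preparations. Only passing values will be converted to amounts, and the rest will be recorded as undetected above particle background. Replicate agreement and linear dilution will not count as evidence of specificity. Weak positives will require immunoblot confirmation, and any packaging claim will require protease protection with parental particles included.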